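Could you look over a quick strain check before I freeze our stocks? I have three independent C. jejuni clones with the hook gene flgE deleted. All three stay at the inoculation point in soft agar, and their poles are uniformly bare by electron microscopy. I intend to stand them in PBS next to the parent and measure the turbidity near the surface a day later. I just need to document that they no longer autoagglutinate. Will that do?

Yes, go ahead with PBS. I would question that choice for a mutant whose flagella were only partly impaired, because such cells can settle normally in buffer, and it may take Mueller-Hinton broth with 0.002% Tween-20 to tell them from the parent. Your clones lack the hook and have bare poles. Complete loss of flagella is what the customary assay detects well.

Harvest overnight plates and adjust each strain to an OD600 of 1.0 in PBS. Set up three glass tubes of 5 mL per strain. Take the top 1 mL at once for a starting value, using PBS as the blank, and leave the rack at room temperature where nobody will knock it. After 24 hours, draw off the top 1 mL gently and read it.

For each tube, divide the drop in OD by the starting OD and multiply by 100. Expect a high percentage for the parent and very little settling from the clones. Repeat from fresh plates, and record the buffer and reading time with your stock records.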